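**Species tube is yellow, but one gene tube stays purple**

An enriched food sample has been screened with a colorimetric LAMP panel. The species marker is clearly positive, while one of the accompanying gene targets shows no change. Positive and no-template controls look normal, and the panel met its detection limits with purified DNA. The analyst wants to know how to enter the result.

**Possible causes:** The gene may be absent or below the detection limit. It may also have amplified without acidifying the mix enough to turn the indicator. Food extracts can affect a single primer set this way, so the species tube, controls and purified DNA limits cannot settle the question.

**Immediate action:** Check whether this particular target has matched a reference method in this food. If so, accept the negative. Otherwise, retest the extract by qPCR or buffered LAMP. Failing that, run the finished reaction on a gel outside the setup area. A ladder reveals hidden product, but a blank lane is less decisive. With no second readout, enter "not detected by colour, unconfirmed".

**Prevention:** For every target, seed replicate portions of negative food with 1 to 10,000 CFU in tenfold increments and process them normally. Compare the lowest levels detected by colour, by gel of the same tubes and by the reference assay. Wherever colour lags, make confirmation of negatives standard practice. Longer incubation may help, but requires its own validation with negative controls.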